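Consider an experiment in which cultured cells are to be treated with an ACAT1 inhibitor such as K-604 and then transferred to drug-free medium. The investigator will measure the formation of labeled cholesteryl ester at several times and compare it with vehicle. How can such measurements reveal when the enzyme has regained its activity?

As a simple model, write the rate per milligram of protein as v = E × C. Here E is the available enzyme activity, and C collects the effects of its surroundings, including substrate supply. Then:

v(treated)/v(vehicle) = [E(treated)/E(vehicle)] × [C(treated)/C(vehicle)].

The measured ratio reports recovery only when the last factor equals one. An oleate pulse in intact cells cannot guarantee this. In N9 microglia, K-604 washout takes the pulse ratio well above one, probably in part because extra cholesterol lies near ACAT1, although that mechanism remains unconfirmed.

We therefore need to equalize C without erasing the inhibition. Dispersing lysates in mixed micelles with excess cholesterol gives all samples the same surroundings, and prior K-604 inhibition persists detectably through that preparation. C cancels, and the N9 ratio simply rises to one after about an hour of washout.

The procedure follows directly. With other cells or compounds, first verify that unwashed, treated cells yield inhibited lysate. Then wash both groups identically, lyse at intervals, assay in micelles with radiolabeled oleoyl-CoA, and read recovery where the time-matched ratio settles at one.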